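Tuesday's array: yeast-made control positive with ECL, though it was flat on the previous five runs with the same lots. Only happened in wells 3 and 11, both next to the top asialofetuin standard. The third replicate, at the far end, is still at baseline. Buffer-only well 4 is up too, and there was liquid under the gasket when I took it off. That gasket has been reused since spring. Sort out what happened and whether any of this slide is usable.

Almost certainly the gasket leaked and asialofetuin got into neighbouring wells. Both positives adjoin the top standard, buffer-only well 4 is up, and there was liquid underneath. The flat distant replicate and five clean runs argue against bad reagents or this control binding ECL itself. A worn gasket is my best bet, though uneven clamping could do the same.

I'll exclude wells 3, 4 and 11, plus the top standard, which may have lost material. Subtracting well 4 won't rescue anything, because leaks are uneven. Distant wells are usable as provisional data only if their seals were dry, nearby blanks are flat and replicates agree. If I can't establish how far the liquid spread, I'll treat the whole slide as qualitative. Either way, anything quantitative gets repeated.

Next steps:

1. Check the scan for signal crossing well boundaries, and flag Tuesday's run as a leak.
2. Bin the gasket, fit a new one and clamp evenly on a clean, dry slide.
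3. Test on a plain slide with dye in alternate wells for a full incubation. If it still leaks, replace the frame or clips.
4. Rerun with the same lots, with blanks between the top standard and the controls.

If the yeast control rises again despite a dry seal and flat blanks, I'll try a fresh aliquot.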